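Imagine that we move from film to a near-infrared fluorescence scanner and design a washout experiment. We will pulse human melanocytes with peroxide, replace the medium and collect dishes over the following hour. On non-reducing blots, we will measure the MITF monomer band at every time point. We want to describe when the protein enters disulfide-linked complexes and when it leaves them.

Now, the scanner has an excellent linear range, but it still measures only bound antibody. Peroxide can all but erase the MITF monomer band, and yet, if you reduce that lane after running it, most of what you detect sits around monomer size. Your curve of monomer loss and return therefore need not be a curve of assembly and disassembly.

Could you just add DTT to the lysates? You would recover the band and destroy the size information you came for.

So remember the order: separate, then reduce. At each chosen time, block thiols with N-ethylmaleimide before lysis and run the sample unreduced. Cut out the lane and bathe it in 500 mM DTT for 15 minutes at 65 °C. Turn it across a fresh gel, run with reducing buffer, and blot. Whatever travelled as monomer sits on the diagonal, and whatever came out of a complex drops underneath.

Big complexes might be lost along the way, so leave the software's percentage column alone. Report the times at which you detect spots below the diagonal.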